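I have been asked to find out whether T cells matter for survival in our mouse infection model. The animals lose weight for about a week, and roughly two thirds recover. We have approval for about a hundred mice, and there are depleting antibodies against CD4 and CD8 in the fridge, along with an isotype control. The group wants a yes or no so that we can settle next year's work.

The usual first pass is to give both antibodies together and separate them only if survival changes. That assumes removing both does the most harm. But T cells also injure tissue and restrain each other, so mice missing both subsets can survive better than mice missing either one. I could get a flat result with two real effects underneath it.

So I need four concurrent groups from the start: isotype, anti-CD4, anti-CD8, and both.

The single depletions set my numbers. For 80% power with three corrected comparisons, 25 per group will detect a fall to about one fifth surviving. A fall to two fifths needs 70–80 per group, so I should warn everyone that our allocation only covers large effects.

I will reserve a few mice to confirm depletion in the affected organ and check that the untargeted subset keeps its numbers. I will maintain depletion through recovery, weigh daily, and measure tissue virus at around three weeks, since early loads can look alike even when clearance later fails. Those late samples will describe only survivors.

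Each depletion gets a log-rank test against control at 0.05/3, followed by corrected comparisons of combined against single depletions. From the surviving proportions, the interaction is S(both) − S(anti-CD4) − S(anti-CD8) + S(control). Its approximate standard error is the square root of the sum of S(1−S)/n over the groups.

Any survival change, up or down, means we continue. Changes in weight recovery or clearance alone point to a role in resolving disease. I will answer no only if all three confidence intervals exclude effects we care about.

If a single depletion is worse than the combination, I will repeat it, measuring tissue injury alongside virus, plus early IgG and interferon gamma, before proposing a mechanism.

Evidence for that reversal comes from one immunodeficient model, and others behave differently. My four groups will let me check ours.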